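A colony on ampicillin agar can signal that bacteria have exported a resistance enzyme through their flagellar machinery. Yet with the commonest mutants excluded, many survivors use an altered general secretion channel. The plate rewards either exit.

Neurologically impaired mice can hang beneath a cage lid as long as healthy ones, probably by keeping still, hooking their hind paws and wrapping their tails. The stopwatch misses their weakness.

Both tests score an outcome that can be reached in several ways.

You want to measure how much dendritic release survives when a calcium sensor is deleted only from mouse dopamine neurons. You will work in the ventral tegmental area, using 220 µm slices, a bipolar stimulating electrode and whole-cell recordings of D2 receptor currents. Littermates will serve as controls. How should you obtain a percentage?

Current amplitude is also silent about its origin, so anything arriving by another route will be credited to the disabled one.

| Readout | Assumed route | Alternative |
|---|---|---|
| Colony growth | Flagellar export | General secretion |
| Hang time | Grip | Probably hooking and wrapping |
| D2 current | Dopamine neurons | Stimulated norepinephrine axons |

**Prediction.** A raw ratio may overstate surviving release. In the neighbouring substantia nigra, norepinephrine axons provide little of the control current but can provide about half of what mutants retain. Their share in your region needs testing.

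**Method, for both genotypes.**
- Stimulate once a minute and average three stable peaks.
- Suppress norepinephrine axons with 1 µM UK14,304, an α2 agonist. After about eight minutes, average three more.
- Switch to the antagonist idazoxan at 1 µM. Recovery distinguishes suppression from rundown.
- Express the mean UK14,304-resistant amplitude in mutants as a percentage of that in controls.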